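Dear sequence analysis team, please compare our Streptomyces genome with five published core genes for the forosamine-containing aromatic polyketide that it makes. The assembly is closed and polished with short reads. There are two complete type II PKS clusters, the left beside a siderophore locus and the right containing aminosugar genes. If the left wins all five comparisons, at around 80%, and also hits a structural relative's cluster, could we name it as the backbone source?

Dear colleague, sequencing errors could distort close scores, but your polished assembly makes that unlikely.

The difficulty is that the proposed comparisons concern features shared by makers of many different molecules. Those features probably resemble one another mainly through common descent, so five victories may amount to one observation about ancestry.

Your supposed result would thus only shortlist the left cluster. The right one could lose all five, lack the relative's hit, and still be the producer. You would then have credited the wrong PKS and demoted the real pathway to a sugar donor.

We suggest adding a genome-wide tblastn search with SpnO, SpnN, SpnQ, SpnR and SpnS, discounting scattered hits near 30% protein identity. If a full set lies in the right cluster with a glycosyltransferase, provisionally assign both backbone and sugar to it. If nothing separates the candidates, record the origin as unresolved. Because other laboratories' outcomes are mixed, please check at the bench before naming either. Find which cluster's expression accompanies production, disable its chain length factor, and test for loss of the compound and rescue by complementation.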